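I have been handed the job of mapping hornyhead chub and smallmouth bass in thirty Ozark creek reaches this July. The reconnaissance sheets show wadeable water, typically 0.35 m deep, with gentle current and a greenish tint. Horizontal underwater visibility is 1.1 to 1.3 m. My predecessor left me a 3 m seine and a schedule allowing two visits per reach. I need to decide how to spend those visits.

The tint tempts me toward the net, but poorer clarity cuts seine detection too. Even near 1 m visibility, snorkeling should find these open-water fish more reliably, and across streams like ours it often gives double or triple the detections. Our depth also helps an observer while offering the seine nothing.

I will therefore snorkel on both visits whenever visibility exceeds 1 m, covering 150 m upstream at about 2 m per minute in good daylight. Since the evidence spans few species, I will seine afterward at several reaches as a check.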